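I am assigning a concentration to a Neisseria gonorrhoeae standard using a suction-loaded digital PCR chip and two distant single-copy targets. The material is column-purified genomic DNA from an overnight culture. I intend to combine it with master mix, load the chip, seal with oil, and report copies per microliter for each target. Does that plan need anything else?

Simply tallying positive wells would underestimate the concentration, because some wells receive several copies. Your loading plan, however, is sound. Sample must enter the wells ahead of the reagents when you are counting intact gonococci, which can lyse in PCR mix and scatter their DNA. Your material is already purified, so there are no cells to protect. Premix, load, and seal as usual. For each target, calculate −ln(fraction of negative wells), divide by the well volume in microliters, and multiply by the total dilution, including dilution into the reaction.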